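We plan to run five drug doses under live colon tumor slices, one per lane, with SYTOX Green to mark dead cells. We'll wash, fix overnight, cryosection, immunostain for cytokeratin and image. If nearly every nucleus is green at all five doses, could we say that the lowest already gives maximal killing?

Best answer: You'd be assuming that every labeled cell earned its label, but cells can also pick up signal secondhand. A marmoset can have fluorescent sperm with no detectable transgene in them, possibly because immune cells acquired from a transgenic littermate deposit the protein.

Your false positives would be cells that survived treatment and took up dye later, making a weak dose look lethal. SYTOX Green can stay localized right through fixation and cutting, then flood all nuclei when sections get wet, probably because by then every cell is permeable to the remaining dye.

So you couldn't say that. Image air-dried sections before any buffer or mountant touches them, and include a vehicle lane. Stain afterwards, overlay using tissue landmarks, and read death at each dose from the dry image.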